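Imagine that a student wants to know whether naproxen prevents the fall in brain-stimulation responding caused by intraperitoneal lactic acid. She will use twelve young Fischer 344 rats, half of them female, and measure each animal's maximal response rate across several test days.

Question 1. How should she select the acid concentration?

She should pilot rising concentrations in each sex, starting with saline, 0.9% and 1.8% on separate days, and seek similar, partial drops. Results differ between labs, so her own rats must decide.

Question 2. Why not simply use a standard concentration?

In this strain, 1.8% lowers maximal rate in females but not males. Males slow at 5.4%, but limited evidence suggests this can depress females for weeks, so her females should not receive it.

Question 3. When can a rat be tested again?

She should retest it only once it has regained its original baseline.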